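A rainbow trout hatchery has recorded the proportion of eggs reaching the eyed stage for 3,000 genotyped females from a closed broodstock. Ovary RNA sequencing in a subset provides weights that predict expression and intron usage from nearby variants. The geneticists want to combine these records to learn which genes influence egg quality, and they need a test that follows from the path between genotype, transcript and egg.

Let G count copies of an allele of frequency q. Each chromosome produces its own transcripts, so the amount of a faulty isoform is roughly linear in G. If one sound copy suffices, however, egg quality depends on R, which equals 1 when G = 2 and 0 otherwise.

Under Hardy-Weinberg proportions, Var(G) = 2q(1−q), Var(R) = q²(1−q²) and Cov(G,R) = 2q²(1−q). The squared correlation is therefore 2q/(1+q). This is roughly the fraction of chi-square signal that an additive scan retains, or 40% at q = 0.25. Regressing egg quality linearly on predicted expression is still additive and cannot repair the loss.

Summary-based S-PrediXcan offers a way through. It computes Z = Σ w·z·σ(variant)/σ(prediction), with dosage weights w, GWAS scores z and standard deviations σ. The weights mark the haplotype that changes the transcript, and the scores mark the haplotype that changes the trait. We can therefore take z from recessive tests while leaving w alone.

1. Fit mixed models with a genomic relationship matrix, coding reference homozygotes, heterozygotes and alternate homozygotes as 0/1/2, 1/0/0 and 0/0/1. Require minor allele and tested homozygote frequencies above 0.5%.
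2. Since either allele could be recessive, keep each variant's better recessive test. Negate 1/0/0 effects to refer them to the alternate allele.
3. Where recessive peaks are stronger, use the unthresholded recessive statistics for both S-PrediXcan and colocalization. Keep additive statistics where they fit better.
4. Compute Z for expression and splicing, Bonferroni-correcting genes and intron clusters separately.
5. Run coloc.abf around peaks with P < 5×10⁻⁸, in windows matched to the stock's linkage disequilibrium. Keep significant genes with PP.H4 above 0.8.
6. Confirm that conditioning on the best colocalized variant removes the peak, and plot egg quality and the RNA phenotype by genotype.

Z is approximate because choosing a coding inflates significance and dosage correlations only approximate those between recessive tests. Its calibration is unestablished, so check for inflation away from peaks and always require colocalization.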